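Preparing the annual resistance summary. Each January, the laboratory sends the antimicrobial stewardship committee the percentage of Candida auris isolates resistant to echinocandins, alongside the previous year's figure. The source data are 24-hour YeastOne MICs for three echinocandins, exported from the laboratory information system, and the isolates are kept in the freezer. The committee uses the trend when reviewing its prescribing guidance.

1. Retrieve isolates whose caspofungin MIC was above range by color, and plate them again. Wild types can leave that row completely pink through continued metabolism despite inhibition, so the raw export may overstate resistance.
2. If the row is again all pink, view it from below with magnification. The MIC is the lowest concentration at which growth is about half that of the drug-free well. Label it as growth-read, and leave it off-scale only if no well reaches that point.
3. Keep the color MICs for anidulafungin and micafungin, since growth endpoints would undercount resistance.
4. Send every isolate above 0.25 mg/L for either drug for FKS1 sequencing or confirmatory testing. A 4 mg/L breakpoint overlooks many mutants, and caspofungin alone cannot settle the question.
5. Report confirmed isolates as a percentage of all tested, listing pending ones separately. Treat both years identically, or a change in reading will resemble a trend.
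6. State that the growth endpoint is off-label and the cutoff is a screen with limited evidence. Check both locally against genotype and reference microdilution before the figures inform prescribing.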